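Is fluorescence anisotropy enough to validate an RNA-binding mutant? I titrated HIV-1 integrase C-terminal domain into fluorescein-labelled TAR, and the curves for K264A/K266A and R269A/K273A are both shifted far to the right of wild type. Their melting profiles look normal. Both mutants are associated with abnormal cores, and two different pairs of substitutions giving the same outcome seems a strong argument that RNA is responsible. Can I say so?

Measure both mutants against INI1/SMARCB1 before making that claim. This host protein depends on the same patch of integrase as TAR, and each of your pairs damages the two interactions to a similar extent. Their agreement is therefore just what you would see if INI1 were the relevant partner. Normal melting, catalysis or LEDGF binding cannot distinguish these explanations.

Use His-SUMO-INI1(183–304). You can label it for anisotropy, but if wild-type domain gives too small a change, use a quantitative pull-down. Keep NaCl near 100 mM for both partners, as 500 mM selectively weakens RNA binding. At a subsaturating concentration, subtract the free-probe anisotropy and divide each mutant's change by the wild-type change. Run replicates, with W235F to show retention of both interactions and W235E to show loss of both.

A selective mutant would lose TAR yet bind INI1 about as well as W235F does. Expect neither of yours to qualify. Verify with full-length protein, especially for K264A/K266A, whose INI1 defect rests on isolated-domain evidence. With both partners lost, you can say only that this surface matters for normal cores.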